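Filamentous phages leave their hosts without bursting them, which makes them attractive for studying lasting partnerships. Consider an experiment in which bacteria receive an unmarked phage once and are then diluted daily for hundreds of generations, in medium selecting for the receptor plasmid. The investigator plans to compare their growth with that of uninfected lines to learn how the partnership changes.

Such an experiment must demonstrate that both partners remain. In E. coli, M13 can vanish from most passaged populations even when infection initially improves growth and the receptor plasmid is selected. The reason has not been established. Growth curves give no dependable warning, since hosts evolve faster growth unaided.

Freeze and test all populations regularly, including controls. Place 2 µl of cell-free filtrate on a 0.7% LB agar overlay made with 200 µl of uninfected ancestral culture, and examine negatives by PCR for phage genes.

For M13 diluted 1:100 daily in minimal medium in microplates, about 1% fresh hosts maintains the phage. Each well receives 196 µl medium, 2 µl previous culture and 2 µl of overnight uninfected ancestor diluted 1:100. The price is gene flow and horizontal transmission, so controls are supplemented equally.

Use this recipe in that regime unless persistence in a closed population is itself the question. In other systems, keep the existing protocol while titres hold. If testing shows loss, try the supplement first, on cultures restarted from phage-positive stock.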